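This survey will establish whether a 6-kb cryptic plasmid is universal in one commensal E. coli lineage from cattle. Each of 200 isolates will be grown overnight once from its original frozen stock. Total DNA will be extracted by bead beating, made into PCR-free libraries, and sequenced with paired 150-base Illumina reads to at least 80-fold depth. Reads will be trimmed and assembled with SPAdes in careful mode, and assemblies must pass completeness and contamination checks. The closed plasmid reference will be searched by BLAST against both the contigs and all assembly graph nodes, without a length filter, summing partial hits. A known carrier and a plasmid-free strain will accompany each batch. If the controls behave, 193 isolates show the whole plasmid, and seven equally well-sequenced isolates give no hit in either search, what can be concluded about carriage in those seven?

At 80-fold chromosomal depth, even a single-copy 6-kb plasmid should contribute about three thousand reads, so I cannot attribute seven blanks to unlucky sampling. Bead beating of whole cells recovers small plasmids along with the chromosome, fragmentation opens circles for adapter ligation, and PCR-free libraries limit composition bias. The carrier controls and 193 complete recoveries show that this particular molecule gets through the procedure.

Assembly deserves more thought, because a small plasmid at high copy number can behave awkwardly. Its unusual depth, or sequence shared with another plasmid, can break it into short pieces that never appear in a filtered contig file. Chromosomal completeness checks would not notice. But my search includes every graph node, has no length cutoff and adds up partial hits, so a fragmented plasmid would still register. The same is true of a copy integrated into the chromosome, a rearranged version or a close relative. Would I see a plasmid that the assembler had discarded altogether? I would not, because the graph I search has already been cleaned, and the contigs come from that same graph. Two blank searches are effectively one result. Nor does success in other isolates protect these seven, whose copy numbers or other plasmids may differ. I have singled them out because they gave no hit, so any occasional assembly failures would be concentrated among them. A small amount of experimental evidence indicates that SPAdes can lose whole plasmids despite adequate reads, though that gives me no rate for this one.

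The reads are already available and bypass this step. I would align them to the closed plasmid alongside each isolate's assembly, so that shared mobile sequence is recognized as ambiguous, and process the known carrier and plasmid-free strain the same way. Coverage along essentially all 6 kb at a depth typical of carriers would move an isolate into the positive group. Background coverage would let me report it as not detected in the reads, still allowing for loss before sequencing.

For now, at least 193 of 200 isolates carry the plasmid, and carriage in the other seven is unresolved.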